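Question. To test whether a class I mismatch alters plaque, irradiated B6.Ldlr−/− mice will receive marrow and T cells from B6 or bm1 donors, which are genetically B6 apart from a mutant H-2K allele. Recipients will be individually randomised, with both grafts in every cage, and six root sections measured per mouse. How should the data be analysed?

Model answer. Cage effects cannot masquerade as treatment, because each cage holds both grafts.

The groups do have different donors, and transplanted cells carry inherited susceptibility with them. This probably explains why BALB/b grafts can give smaller plaques than B6 grafts despite harmful T cells. Reports are mixed, so users of that pairing should check by comparing same-donor marrow with and without T cells.

That confusion requires genetic differences beyond the mismatch under study, and these donors have none. The direct comparison therefore stands. Average the six sections to one value per mouse, fit graft as the treatment with cage as a block, and report the difference with its confidence interval.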